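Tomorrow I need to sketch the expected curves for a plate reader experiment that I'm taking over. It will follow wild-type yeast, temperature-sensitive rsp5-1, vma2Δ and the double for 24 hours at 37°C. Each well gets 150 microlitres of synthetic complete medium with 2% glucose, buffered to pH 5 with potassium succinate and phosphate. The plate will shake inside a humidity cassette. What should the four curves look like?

Evaporation is the obvious objection to a day at 37°C, but the cassette should keep it small.

I'm less comfortable that my expectation for one strain comes from plain rich agar, while the experiment uses a buffered, defined liquid. A mutant that fails conditionally has been shown to fail only in certain surroundings, and temperature is just one part of them.

My instinct is to draw flat lines for both strains carrying rsp5-1. That could underestimate the single, and I'd then put a rising curve down to contamination.

On YEPD plates buffered to pH 5, rsp5-1 does grow at 37°C, as does glc7-12, and it takes an added V-ATPase deletion to make either grow very poorly. The cause is unknown, and acidity hasn't been disentangled from potassium or osmotic effects, so I can only suspect the same in my wells.

I'll pencil in growth for wild type and both singles, with a nearly flat double. To settle it, I'll first run rsp5-1 and wild type with and without buffer at 25°C and 37°C. Since synthetic medium is already acidic, I'll also spot unbuffered YEPD plates, where the mutant should fail at 37°C. Failure there with growth in the buffered wells would indicate suppression by my medium.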